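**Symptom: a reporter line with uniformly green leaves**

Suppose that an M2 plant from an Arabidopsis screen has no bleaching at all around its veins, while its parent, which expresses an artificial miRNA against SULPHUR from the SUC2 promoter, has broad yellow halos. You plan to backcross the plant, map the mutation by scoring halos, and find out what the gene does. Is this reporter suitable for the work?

**Assessment.** Yes. The weakness of vein halos is that they can conceal a movement defect. In Col-0 leaves, *pmr5* and *pmr6* retain distinct, somewhat smaller halos despite poor cell-to-cell transport, which is why a new leaf screen should use the epidermal ATML1 promoter. That weakness causes mutants to be overlooked. Yours has no halos, so it is already easy to score, whatever the cause proves to be.

**Procedure**

1. Self the plant and confirm that its progeny stay green when grown beside the parent.
2. Confirm that the reporter is present and intact, since losing it also gives green leaves.
3. Backcross to the reporter parent and score the F1 and F2. Check whether the trait segregates as a single locus separate from the transgene.
4. Pool green F2 plants that carry the reporter, and map the mutation by sequencing.
5. Measure the artificial miRNA in epidermis and vasculature, and compare the epidermis/vasculature ratio with the parent's. Ideally, include a hemizygous reporter or a biogenesis mutant to show the effect of simply making less. A lower ratio supports impaired movement. Do this before rejecting the line for low abundance, because the movement mutant *hasty* has both less of the miRNA and a much lower ratio.
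6. Test loading of the miRNA into AGO1. Normal loading helps to separate a transport defect from a failure of silencing inside the cell.
7. Confirm the gene by complementation or with an independent allele.

**Action.** Rebuilding the mutant with another reporter would cost generations of crossing to reveal a phenotype that you can already see. Keep the SUC2 line and start the backcross.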